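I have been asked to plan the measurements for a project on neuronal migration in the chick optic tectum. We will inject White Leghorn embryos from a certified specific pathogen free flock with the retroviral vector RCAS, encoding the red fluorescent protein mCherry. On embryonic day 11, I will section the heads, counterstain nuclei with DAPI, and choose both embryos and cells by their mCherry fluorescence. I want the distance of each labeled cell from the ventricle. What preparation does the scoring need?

Each data point will begin with a cell taking up the vector and expressing its insert. That cell and its descendants make mCherry, and I measure where the red cell bodies end up.

I remember that RCAS scoring goes wrong when it depends on antibodies against the viral Gag proteins, p19 and p27. In White Leghorn embryos from some certified flocks, head tissue stains for both at day 11 with no injection at all. Anyone counting those cells would credit the vector with territory it never reached, and would need to screen uninjected embryos first.

Does Gag enter my work anywhere? I choose embryos by mCherry, and I choose cells the same way. Chickens have no mCherry gene of their own, so whatever causes that Gag staining, it cannot add a cell to my counts. There is no reason to screen this flock for it.

I will section the heads as planned, use consistent imaging settings, measure each red cell's distance from the ventricle, and summarize the distances for each embryo.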